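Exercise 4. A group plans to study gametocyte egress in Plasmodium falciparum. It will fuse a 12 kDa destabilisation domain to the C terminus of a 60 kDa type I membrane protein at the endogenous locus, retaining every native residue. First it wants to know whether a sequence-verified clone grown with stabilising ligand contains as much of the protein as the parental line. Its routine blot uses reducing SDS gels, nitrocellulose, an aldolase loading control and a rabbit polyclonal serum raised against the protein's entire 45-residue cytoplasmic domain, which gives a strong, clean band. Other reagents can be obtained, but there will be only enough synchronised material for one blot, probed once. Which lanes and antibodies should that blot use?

The tagged protein should run near 72 kDa and the parental protein near 60, both well clear of aldolase at about 40. The obvious blot would compare the two lines using the routine serum. Band intensity reports bound antibody, though, so that comparison works only if the serum recognises both forms equally.

In a type I membrane protein, the cytoplasmic domain is the C-terminal tail, exactly where the tag goes. Every residue is retained, but the free terminal carboxyl group becomes a peptide bond. A serum raised against just 45 residues may be dominated by a few epitopes, and one could require that free end. SDS should relieve masking by the folded tag, but it cannot restore the terminus. A weaker band could therefore mean either less protein or poorer recognition, and the strong parental signal cannot tell you which. This is only a risk, but there is no second blot to resolve it.

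Other concerns are smaller. Transfer should be similar at 60 and 72 kDa. Synchronisation and harvesting at the same stage should limit developmental differences, while aldolase corrects for parasite loading. An antibody against the tag would not help, because the parent would give no signal. The ectodomain, however, has the same sequence in both lines and lies away from the junction.

I would probe once with an antibody against the ectodomain, mixed with anti-aldolase, and leave out the tail serum. Run a size marker, then the parent and the clone, each at full, half and quarter loads, from stage-matched cultures both grown with ligand. Compare their aldolase-normalised signals where the dilutions respond proportionally. Beforehand, confirm on ordinary parental material expressing the protein that the new antibody gives a clean band under reducing conditions, with nothing near 40 or 72 kDa. I am fairly confident this will reveal a twofold difference in abundance, although a small difference would be beyond what one blot can establish.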